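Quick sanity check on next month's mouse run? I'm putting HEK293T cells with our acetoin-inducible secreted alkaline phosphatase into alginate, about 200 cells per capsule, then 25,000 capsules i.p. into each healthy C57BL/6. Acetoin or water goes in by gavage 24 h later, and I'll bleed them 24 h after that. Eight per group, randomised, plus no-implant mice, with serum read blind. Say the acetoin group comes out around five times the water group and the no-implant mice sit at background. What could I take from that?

My first thought is whether human cells will keep working in an immunocompetent mouse. Alginate keeps host immune cells from contacting them, and the experiment ends 48 hours after implantation. Some innate inflammation is likely, but a substantial antibody response and fibrotic overgrowth take longer. Both groups also carry the same implant, so early cell loss would lower both signals. To fake a fivefold difference, a single acetoin dose would have to change survival or reporter clearance severalfold within a day, which I find implausible.

I also wonder about the mouse's own alkaline phosphatase. The usual heat treatment and homoarginine suppress it, and background readings in the no-implant mice would show that it contributes little. Acetoin is unlikely to create that much resistant host activity. Meanwhile, five million cells per mouse is a reasonable number for a detectable serum signal.

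I would take the result at face value: oral acetoin reaches the implanted cells at an effective level and raises circulating reporter about fivefold at 24 hours. Any signal in the water group above the no-implant mice reflects basal expression, from promoter leak or possibly endogenous acetoin. That demonstrates short-term inducibility in vivo, with durability and reversibility left for later experiments.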